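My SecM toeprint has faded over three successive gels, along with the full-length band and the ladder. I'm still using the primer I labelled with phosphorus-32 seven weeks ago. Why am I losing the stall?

You're probably losing the label, and the stall is fine. Phosphorus-32 has a half-life of 14.3 days, so after seven weeks only about 9% of the activity remains, and radiolysis may have damaged the primer too. The giveaway is the ladder, which doesn't depend on translation but is fading with everything else.

Label a new batch with fresh [γ-32P]ATP, since the original stock has decayed just as much. A typical reaction uses 10 pmol of primer, 30 to 50 µCi and 10 units of T4 polynucleotide kinase for 30 minutes at 37 °C. Heat-inactivate, remove free label on a G-25 column, and use it within two to three weeks.

- For reassurance now, quantify the toeprint as a fraction of toeprint plus full-length signal on your three gels. A steady fraction means stalling hasn't changed.
- If you need a result before the isotope arrives, expose about eleven times longer than you did with fresh primer, accepting more background. Adding extra old primer is unlikely to help much.
- If fresh primer counts well but every lane stays faint, replace the reverse transcriptase and dNTPs. Suspect the translation mix only if the ladder and full-length band recover without the toeprint.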